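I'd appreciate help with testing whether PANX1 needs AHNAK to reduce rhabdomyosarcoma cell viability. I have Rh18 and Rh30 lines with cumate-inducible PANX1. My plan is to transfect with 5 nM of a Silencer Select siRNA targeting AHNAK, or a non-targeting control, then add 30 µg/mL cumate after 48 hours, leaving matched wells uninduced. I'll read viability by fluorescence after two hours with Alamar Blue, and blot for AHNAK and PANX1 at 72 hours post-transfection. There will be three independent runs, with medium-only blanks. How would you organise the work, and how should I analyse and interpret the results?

An siRNA cuts its matching transcript but can also weakly repress others through its seed sequence. Silencer Select chemistry and a 5 nM dose reduce this, and comparing induced with uninduced wells within each siRNA cancels general effects on growth. To mimic rescue, an off-target effect would have to interfere specifically with PANX1 induction, which your blot checks, or with its action. That is unlikely enough to proceed, with a second siRNA as routine confirmation of a positive result.

For each line, run all four siRNA and cumate combinations on one plate, with replicate wells and parallel wells for blotting. Transfect on day 0, induce on day 2 and blot on day 3. Read viability at a fixed time when PANX1's effect is clear, keeping cells subconfluent and the signal linear. AHNAK is roughly 700 kDa, so use a low-percentage gel and a long transfer.

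Subtract blanks, average technical wells and calculate the induced/uninduced ratio for each siRNA. Compare log ratios, paired by run (n = 3), separately for each line, and show the uninduced values too.

If the ratio rises from, say, 0.6 to 0.95, with good knockdown and equal PANX1 induction, that supports a requirement for AHNAK. A partial rise suggests a contribution, while an unchanged ratio despite strong knockdown argues against one. Alamar Blue measures metabolic capacity, so describe the outcome as viability without assuming cell death.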